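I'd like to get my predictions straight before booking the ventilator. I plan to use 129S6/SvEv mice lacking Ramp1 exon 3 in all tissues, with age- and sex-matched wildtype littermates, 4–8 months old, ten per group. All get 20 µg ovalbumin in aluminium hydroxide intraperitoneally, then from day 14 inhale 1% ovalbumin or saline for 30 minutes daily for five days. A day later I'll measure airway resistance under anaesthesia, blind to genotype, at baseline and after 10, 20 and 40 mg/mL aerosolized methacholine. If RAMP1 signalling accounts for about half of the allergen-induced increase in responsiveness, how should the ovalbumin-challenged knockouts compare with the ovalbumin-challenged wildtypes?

RAMP1 is part of the CGRP receptor, so losing it everywhere makes me wonder about blood pressure and the heart. To alter airway resistance, though, a cardiovascular change would have to be severe enough to congest the lungs, and moderately raised systemic pressure won't do that. Methacholine acts directly on the airways, and your baseline readings and saline-challenged knockouts would reveal any standing difference between genotypes. I wouldn't change the design for it.

That leaves the arithmetic. Halving the allergen-induced component removes half of the excess over saline, while the ordinary methacholine response remains. For illustration, if resistance at 40 mg/mL reaches 3 units in saline mice of both genotypes and 7 in ovalbumin wildtypes, the ovalbumin knockouts should reach about 5. You'd test that as a genotype by challenge interaction across the dose curve.

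Expect similar baselines, then a shallower rise in the ovalbumin knockouts, with the gap clearest at 20 and 40 mg/mL. They should still be hyperresponsive, sitting roughly midway between the ovalbumin wildtypes and the saline controls.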